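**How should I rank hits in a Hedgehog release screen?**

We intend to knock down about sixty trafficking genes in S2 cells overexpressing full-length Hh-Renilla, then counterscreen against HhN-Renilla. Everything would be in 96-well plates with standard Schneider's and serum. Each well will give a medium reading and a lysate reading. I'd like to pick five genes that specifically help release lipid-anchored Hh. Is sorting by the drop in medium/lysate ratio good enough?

Put cholesterol concentrate in every well before you collect anything to rank. Use 4 µL of 250× stock per mL throughout expression, including in the control wells and the HhN counterscreen.

In your proposed medium, cholesterol supply limits self-cleavage of the full-length reporter. Supplementing boosts both processing and secretion of that reporter, while HhN secretion gets no boost. Without it, you would be screening with less mature Hh and with a bottleneck that affects only one arm.

Use R = medium activity/lysate activity to draw up a shortlist. Leftover precursor also emits light, so a knockdown that impairs cleavage can lower R and look like a release defect. Blot lysates from the shortlisted knockdowns and controls, and work out f = processed/(processed + precursor). Provided the two forms are equally bright, R/f measures release relative to mature cellular Hh. Don't scale this to HhN as though it represented free secretion, since HhN builds up in the ER and Golgi of these cells.

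Pick the five genes whose knockdown most reduces R/f relative to controls while sparing HhN secretion.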